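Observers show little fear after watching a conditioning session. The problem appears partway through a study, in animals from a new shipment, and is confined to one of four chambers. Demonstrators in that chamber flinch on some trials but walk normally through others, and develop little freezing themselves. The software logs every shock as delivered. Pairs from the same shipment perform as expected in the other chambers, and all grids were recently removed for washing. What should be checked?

Check the electrical connection to that chamber's grid first. Flinching on only some trials suggests that some bars are dead or making intermittent contact after reassembly, so the shock depends on where the animal stands. The observers then have little distress to learn from. The software usually logs only the command, and the normal results in the other chambers clear the shipment.

Reseat the grid and its connector, looking for bent pins, corrosion, loose rods or a broken wire. The next likeliest cause is left over from washing: moisture or debris can bridge bars and divert current, while detergent film or scale can insulate them. Scrub the rods and their mounts, rinse in deionized water, dry completely, and check that the waste pan isn't touching them. If the grid is sound, suspect the cable or a scrambler output.

With the chamber empty, measure current between every adjacent pair of bars, using the manufacturer's tester or a suitable load resistor and oscilloscope. An ordinary multimeter can misread scrambled pulses. Compare against a good chamber, and wiggle the cable and press on the rods as you go, since a loose contact can pass a static test. To locate the fault, swap the grid with a good one, then the cable, then the shocker, and see which part it follows. Replace that part, and use the other three chambers meanwhile.

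If the current is steady everywhere, look on the videos for demonstrators standing on a ledge or the base of a misplaced partition. Once it is fixed, confirm that a demonstrator reacts to every shock.

Flag all pairs run in that chamber since the wash and exclude them on the basis of the equipment fault, regardless of how much they froze. Don't reuse them as naive animals. Labeling each grid for its own chamber and checking all bars after every wash should prevent a repeat.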